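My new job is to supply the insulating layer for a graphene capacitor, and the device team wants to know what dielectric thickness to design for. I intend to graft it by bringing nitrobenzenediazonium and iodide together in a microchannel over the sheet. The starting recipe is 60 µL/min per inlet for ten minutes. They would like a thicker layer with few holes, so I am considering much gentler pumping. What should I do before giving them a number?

I can't assume slower means thicker. On graphite, short runs give about 2 nm mid-channel at intermediate flow but only a monolayer at very fast or slow flow, the latter probably because accumulated iodine destroys radicals. Slow flow nearly catches up after an hour. Graphene may differ, so I'll run 12, 60 and 240 µL/min for ten minutes, twice each, measuring thickness and holes by atomic force microscopy at the capacitor's position. If one wins beyond the duplicate spread, I'll keep it and try longer runs; otherwise, coverage and reagent use decide. The team gets that recipe's measured thickness.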